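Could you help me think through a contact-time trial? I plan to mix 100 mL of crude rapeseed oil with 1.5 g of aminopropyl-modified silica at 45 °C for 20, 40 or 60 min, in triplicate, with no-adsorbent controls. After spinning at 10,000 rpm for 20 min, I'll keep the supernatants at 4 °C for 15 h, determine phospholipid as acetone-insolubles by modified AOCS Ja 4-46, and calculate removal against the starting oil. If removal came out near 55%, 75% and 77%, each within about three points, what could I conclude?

Acetone-insolubles are an operational measure of phospholipid. The residue can include other insoluble matter, and a little phospholipid stays dissolved, so your starting value may be somewhat off. However, every contact time uses the same oil, baseline and assay. A proportional recovery error cancels in the removal ratio, while a constant amount of extra residue rescales all three percentages together. Either could leave the absolute figures approximate, but neither would create a 20-point rise followed by a flat stretch. That would require an error that changed sharply with mixing time, and there is no good reason to expect one.

Provided your no-adsorbent controls stay near the starting value, you could conclude that the silica removes about three quarters of the phospholipid, measured as acetone-insolubles, and that removal levels off by about 40 minutes. The gain from 20 to 40 minutes is well beyond your scatter, whereas the further two points at 60 minutes are within it. At this dose and 45 °C, 40 minutes is the sensible contact time.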